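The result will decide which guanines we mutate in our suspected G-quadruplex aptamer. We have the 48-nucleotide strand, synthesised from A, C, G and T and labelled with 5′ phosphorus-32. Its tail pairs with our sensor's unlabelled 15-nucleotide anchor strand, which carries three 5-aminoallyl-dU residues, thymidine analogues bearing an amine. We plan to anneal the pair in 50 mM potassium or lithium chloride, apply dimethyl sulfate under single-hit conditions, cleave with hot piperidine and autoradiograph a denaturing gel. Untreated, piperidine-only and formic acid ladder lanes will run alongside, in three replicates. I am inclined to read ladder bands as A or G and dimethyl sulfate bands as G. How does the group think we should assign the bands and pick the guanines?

Only molecules carrying the phosphorus-32 will appear on the film, so every band reports a length measured from the aptamer's 5′ end. That strand contains just the four ordinary bases. Formic acid removes both purines, giving an A plus G ladder, while dimethyl sulfate followed by piperidine cleaves mainly at guanines methylated on N7. Adenines may show faintly, but the known sequence identifies them.

The aminoallyl residues could be methylated, and modified bases can respond unusually to sequencing chemistry. However, they sit on the unlabelled anchor, which separates from the aptamer on a denaturing gel, so its fragments are invisible. Nor should three amines per anchor deplete the reagent, since dimethyl sulfate is normally present at millimolar levels against micromolar DNA or less. Any effect would also be shared by both salts.

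Pairing with the anchor might seem able to imitate quadruplex protection. Watson-Crick pairing, though, leaves guanine N7 exposed in the major groove, whereas a quartet uses it in a hydrogen bond. Paired tail guanines should therefore stay reactive. Potassium stabilises quartets far better than lithium, while the two support a duplex similarly at equal concentration, so protection specific to potassium points to quadruplex folding.

Background breaks could fill in a protected position, and overdigestion could weaken bands far from the label. The untreated and piperidine-only lanes would expose the former, single-hit conditions limit the latter, and three replicates will show whether a difference exceeds ordinary lane variation.

The proposed reading is very likely to be correct, and the experiment should go ahead as planned. Assign ladder bands as A or G and dimethyl sulfate bands as G, counting upward from the labelled end against the sequence. Mutate the guanines that are reproducibly weaker in potassium than in lithium, relative to each lane's total signal, as these are the best candidates for forming the quartets.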